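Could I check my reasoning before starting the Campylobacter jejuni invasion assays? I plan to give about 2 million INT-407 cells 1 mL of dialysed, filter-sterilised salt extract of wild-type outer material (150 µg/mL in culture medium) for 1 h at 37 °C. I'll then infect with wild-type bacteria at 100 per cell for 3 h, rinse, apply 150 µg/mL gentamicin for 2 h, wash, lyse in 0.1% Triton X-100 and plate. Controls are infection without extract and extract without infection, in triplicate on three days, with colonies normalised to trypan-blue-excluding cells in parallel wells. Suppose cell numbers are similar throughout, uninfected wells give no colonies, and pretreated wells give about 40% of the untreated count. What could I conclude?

Let's start with what a colony represents: a bacterium that reached somewhere gentamicin could not, stayed alive, and grew after lysis. We need to ask whether we could lose 60% of those colonies with invasion unchanged.

One way would be for the extract to damage the host cells, letting gentamicin reach bacteria already inside. To explain this result, we would need leakage in cells holding more than half of the internalised bacteria, or a comparable loss of cells from the plate. Trypan blue and gentamicin are both small, charged molecules excluded by intact membranes, so damage on that scale should lower the number of dye-excluding cells. We see similar numbers throughout, including with extract plus infection. Brief, resealing leaks could escape the dye, but they are a poor explanation when the antibiotic arrives hours after pretreatment and after a rinse. Dialysis also removes the obvious osmotic insult from the salt.

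Could the extract instead harm the bacteria before they enter? It would have to remove much of the viable or motile inoculum within three hours, which is unlikely for dialysed material from the same organism. If we leave it in during infection, a viable count from the infection medium is an easy check. The sterile uninfected wells also tell us that the extract contributes no colonies of its own. If it did nothing, we would expect counts near 100% of the untreated value.

So we can conclude that pretreatment reduces recoverable intracellular C. jejuni by about 60% without detectable host-cell loss, and reduced invasion is the likeliest reading. That fits outer material interfering with attachment or entry, although it does not identify a component or prove receptor competition. Counting total cell-associated bacteria without gentamicin would help us tell which step is affected.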